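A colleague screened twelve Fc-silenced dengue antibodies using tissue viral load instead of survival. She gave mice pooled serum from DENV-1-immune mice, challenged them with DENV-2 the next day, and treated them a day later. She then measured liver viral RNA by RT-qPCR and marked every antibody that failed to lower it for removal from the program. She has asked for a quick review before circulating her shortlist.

The serum pool came from mice, although the antibodies are meant for people. Treatment seems to work partly by outcompeting enhancing antibodies, and the two species make different repertoires. Reading the outcome by PCR leaves that dependence intact, so the rejected group may contain useful drugs.

I recommend holding the shortlist until all twelve have faced human serum. Obtain convalescent samples from at least two people whose only dengue infection was with a serotype other than DENV-2. Pilot each sample's dose in mice, then repeat the schedule separately for each donor. Include nonbinding Fc-silenced, known protective, and nonimmune human serum controls, and check that lower RNA corresponds to clinical protection.

Alongside this, test each antibody on K562 cells against the same sera at their peak enhancing dilutions. Cutting infection by more than half at 1,000 ng/mL is encouraging, although missing that mark should not disqualify anything.

Remove candidates on the human-serum animal results, and retain the existing data for ranking. Evidence for the species effect is limited, and this repeat will show whether it matters for her panel.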